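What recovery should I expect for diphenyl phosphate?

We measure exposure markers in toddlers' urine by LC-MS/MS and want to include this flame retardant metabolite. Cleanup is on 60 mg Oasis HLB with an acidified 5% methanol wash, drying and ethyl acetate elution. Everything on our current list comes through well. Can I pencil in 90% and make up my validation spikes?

Recovery belongs to a particular combination of analyte, sorbent and solvents, so your other compounds cannot vouch for this one. With an acid wash and ethyl acetate, HLB can lose most of the diphenyl phosphate. Bond Elut Plexa may do far better, though it can be far worse for polar neutrals. The evidence is narrow and the mechanism unproven, so check before making those spikes.

Run your entire list on both sorbents using one urine pool. Each needs blanks and triplicates fortified before and after extraction. Your pool probably contains diphenyl phosphate already, so use its labeled analog. Percent recovery is 100 times the before area divided by the after area.

If it is low, look in the flow-through and wash for unretained material, then elute again with ammoniated methanol to find anything left behind. Cure the loss with another sorbent or eluent, because the children's samples gain nothing from a higher spike.

Finally, base your levels on recovery times matrix factor, which is the after area divided by a matching solvent standard's area.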